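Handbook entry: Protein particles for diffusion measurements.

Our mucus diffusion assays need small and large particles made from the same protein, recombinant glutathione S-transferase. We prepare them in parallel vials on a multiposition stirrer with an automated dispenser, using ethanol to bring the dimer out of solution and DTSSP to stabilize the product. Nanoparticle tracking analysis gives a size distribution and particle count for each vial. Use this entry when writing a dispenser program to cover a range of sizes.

1. **Give the smallest-size vials no DTSSP before or during ethanol delivery.** This choice matters most. Preloading extra crosslinker looks like a way to halt growth, but it can yield bigger particles, probably by linking crowded clusters.

2. **Load each vial with 1 mL of protein at about 3 mg/mL in phosphate-buffered saline.** Tris or glycine would consume crosslinker.

3. **Dispense graded DTSSP doses into the larger-size vials only.** Log excess per subunit as DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL). Replicate every level, including zero, because no general calibration exists.

4. **Deliver 4 mL of absolute ethanol at 1 mL/min, at 600 rpm and room temperature.** Include one lower and one higher volume on the first run. Expect little difference unless you approach the precipitation threshold.

5. **Centrifuge for 15 minutes at 15,000 × g and sonicate into 1 mL of amine-free buffer.** This ends the solvent-driven crowding before fixation. For a shell, include coating protein at about 3 mg/mL.

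6. **Bring DTSSP to 5 mM and stir for one hour at 4 °C.** This secures the assembled particles and any shell.

7. **Add Tris, pH 7.4, to 30 mM and wait 15 minutes.** Leftover reagent could otherwise join particles in the next pellet.

8. **Spin for 30 minutes at 20,000 × g and 4 °C, then sonicate into buffer.** Use one buffer and consistent tracking settings so that vials are comparable.

9. **Assay recovered protein.** Unfixed cores sometimes dissolve, in which case the lowest early dose that retains them becomes your small-size setting.

10. **Inspect by electron microscopy and run a reducing gel.** Tracking cannot tell a clump from one large particle, and monomer bands confirm that fixation is reversible.

The dose trend derives from a single protein with this crosslinker. Recalibrate whenever the protein, pH, concentration or chemistry changes.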